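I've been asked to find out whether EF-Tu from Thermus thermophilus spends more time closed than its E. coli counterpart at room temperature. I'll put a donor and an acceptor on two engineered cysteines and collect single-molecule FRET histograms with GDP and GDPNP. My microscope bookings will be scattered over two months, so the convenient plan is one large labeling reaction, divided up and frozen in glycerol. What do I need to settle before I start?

I need to know whether a thawed tube looks like fresh protein. E. coli EF-Tu with ATTO 488 and Alexa Fluor 647 at C82 and S222C can unpredictably pick up a population near 0.9 to 1 after freezing and thawing, even when flash-frozen in glycerol. That rests on anecdote, and whether the Thermus protein does it is an open question. If it does, I could report extra closing as a species difference.

I'll start with freshly labeled, unfrozen protein from both species and record GDP references. The E. coli protein should be mostly open, while I'll have to learn what is normal for Thermus. Then I'll compare the fraction above 0.9 in several thawed aliquots with that in unfrozen portions of equal age, with and without glycerol. That should help me separate freezing from aging and buffer effects.

Why does the extra population form at all? The cause is unknown, and neither time in storage nor added glycerol has been ruled in or out.

Fresh protein will be my default. If thawed aliquots consistently match, I'll keep them, checking each in GDP and relabeling whenever the high-FRET fraction rises.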